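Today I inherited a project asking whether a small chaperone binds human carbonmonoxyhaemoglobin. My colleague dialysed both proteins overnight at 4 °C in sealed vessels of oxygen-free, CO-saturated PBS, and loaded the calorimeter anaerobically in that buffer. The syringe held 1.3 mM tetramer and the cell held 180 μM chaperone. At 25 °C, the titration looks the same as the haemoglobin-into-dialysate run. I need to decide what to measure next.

A night at millimolar concentration without reductant would worry me with oxyhaemoglobin, whose autoxidation probably damages binding surfaces and can hide an interaction. This sample was CO-bound and kept without oxygen, so it lacked that source of superoxide and peroxide. I have no reason to redo the dialysis with β-mercaptoethanol. I will run the usual second temperature, with its own blank, in case the binding enthalpy is near zero at 25 °C. Then I will try a pull-down. If both are negative, I will record no detectable binding under these conditions.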